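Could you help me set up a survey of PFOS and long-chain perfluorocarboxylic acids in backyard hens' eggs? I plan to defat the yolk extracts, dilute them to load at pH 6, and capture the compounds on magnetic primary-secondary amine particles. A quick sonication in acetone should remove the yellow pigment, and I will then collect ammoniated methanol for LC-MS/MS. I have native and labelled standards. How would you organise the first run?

Save that yellow acetone. With milk extracts, brief sonication in plain acetone elutes long-chain PFAS from amine-coated magnetite of this type, and methanol and acetonitrile also release them. Yolk needs its own check, and complete release isn't established even for milk.

Process spiked yolk and a blank, keeping the loading supernatant, acetone and basic eluate. Add labelled standards only after collection, because earlier addition masks losses. Compare each fraction with the spike, allowing for the share loaded.

If much is missing or unbound, trace that first. Otherwise, analyse the acetone, plus the basic eluate if it holds much.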